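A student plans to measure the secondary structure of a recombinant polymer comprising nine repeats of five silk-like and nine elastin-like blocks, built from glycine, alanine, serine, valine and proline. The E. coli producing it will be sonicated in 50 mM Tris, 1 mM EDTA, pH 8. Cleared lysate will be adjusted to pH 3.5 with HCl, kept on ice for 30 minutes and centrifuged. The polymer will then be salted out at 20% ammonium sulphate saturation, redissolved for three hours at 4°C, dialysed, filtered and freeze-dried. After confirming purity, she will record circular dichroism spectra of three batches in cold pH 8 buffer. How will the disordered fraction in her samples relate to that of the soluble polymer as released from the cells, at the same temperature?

The disordered fraction should be about the same as in the soluble polymer released from the cells. Expect all three batches to be largely disordered in cold buffer, with a strong negative band just below 200 nm and some contribution from turns.

The step that looks most likely to alter the structure is the drop to pH 3.5, since it precipitates so many host proteins. Acid does that by changing side-chain charges, which disrupts salt bridges and solubility. Glycine, alanine, serine, valine and proline have no side chains that titrate in this range, so only the termini and any tag or linker could respond, and their charges will reset at pH 8. There is also no compact fold to lose, and 30 minutes on ice at this pH is far too mild for appreciable backbone hydrolysis.

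A lasting change would require the silk blocks to lock into beta sheets. Here they are short and separated by longer, proline-rich elastin blocks that keep the chain well hydrated in the cold. Salting out mainly drives a reversible association of those elastin blocks, which cold redissolution and dialysis undo, and freeze-dried polymer of this kind normally redissolves readily. Once back in dilute solution, the flexible chains rapidly adopt the conformations set by their sequence, solvent and temperature. Her spectra of freshly dissolved material should therefore represent the starting soluble polymer well.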